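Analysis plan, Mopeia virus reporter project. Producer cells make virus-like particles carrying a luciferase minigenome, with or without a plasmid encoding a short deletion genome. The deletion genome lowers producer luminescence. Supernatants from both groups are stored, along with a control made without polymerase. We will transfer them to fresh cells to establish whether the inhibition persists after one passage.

The primary endpoint will be luminescence with the deletion genome divided by luminescence without it, in untransfected recipients. Their uninhibited signal must clearly exceed the no-polymerase control and fall on dilution.

Each supernatant will also go onto recipients given nucleoprotein and polymerase, with a separate ratio calculated. This brighter readout is secondary because surplus machinery can hide interference, probably by relieving competition. A ratio below one that approaches one with helpers will indicate masking. Evidence for masking is limited to Tacaribe virus, so this pairing will check whether it applies here.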